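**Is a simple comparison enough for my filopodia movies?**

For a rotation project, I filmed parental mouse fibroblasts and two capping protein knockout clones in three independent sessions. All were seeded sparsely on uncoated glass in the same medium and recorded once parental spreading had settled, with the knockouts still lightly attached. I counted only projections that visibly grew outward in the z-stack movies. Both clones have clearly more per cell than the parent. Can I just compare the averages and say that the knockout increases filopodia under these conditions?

Yes, the ordinary comparison answers your question. Calculate mean filopodia per cell for each line in each session, then subtract that session's parental mean from each clone's mean. Plot the three differences for each clone, along with their average and a confidence interval. Use sessions as your replicates, since cells sharing a dish are not independent experiments, and keep the clones separate so readers can see whether they agree.

This assay can mislead when fibroblasts are plated only on something strongly adhesive, such as fibronectin. There, knockouts may become packed with stress fibers and enlarged focal adhesions while showing no gain in filopodia. A negative result of that kind needs checking on weaker surfaces.

Your knockouts were lightly attached to uncoated glass, so that concern does not apply, and you need no additional coatings to support your claim. By scoring outward growth, you have also already excluded retraction fibers. Go ahead and write that capping protein knockout increases filopodia in this fibroblast line on uncoated glass, giving the medium and the time after plating.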